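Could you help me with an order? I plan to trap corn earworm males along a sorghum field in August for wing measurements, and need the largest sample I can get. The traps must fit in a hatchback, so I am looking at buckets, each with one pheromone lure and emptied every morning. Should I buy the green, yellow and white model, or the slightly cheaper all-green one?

You are choosing how much the scent source will stand out from its surroundings. Odor can bring a flying insect close while sight still influences whether it arrives, so camouflage may cost captures.

Earworm males seem to use brightness contrast even after dark, and a green bucket against sorghum offers little. The multicolored model can catch two to four times as many, so the small saving could cost you half your sample or more. Buy the multicolored buckets, and hang them where leaves won't hide them.

Since numbers are your priority, see whether the farm has wire cones you could use on site. Bare gray ones also underperform, apparently for the same reason, but white cheesecloth around the cone and collector raises their catch. Yellow works well too. Tie the two pieces on separately, keep the way in open, and replace the cloth when it darkens. The benefit ranges from modest to severalfold, so measure it in your field. Put wrapped cones, bare cones and your buckets in replicated blocks, move each through every position on successive nights, and compare both counts and shares of the nightly block total.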